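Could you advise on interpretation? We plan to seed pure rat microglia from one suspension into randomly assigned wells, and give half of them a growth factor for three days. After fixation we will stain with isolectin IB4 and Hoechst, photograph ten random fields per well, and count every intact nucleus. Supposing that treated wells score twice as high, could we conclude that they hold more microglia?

Most people would ask about unequal seeding, but a single suspension and random assignment guard against that.

What caught my eye was a selective stain in an experiment that totals cells of varying shape. When a detector responds to only some forms, conversion between them passes for a change in number. For that to happen, though, the selective detector has to decide what gets counted. Yours doesn't, because Hoechst shows nuclei whatever the cell's shape, and in a pure culture they all belong to microglia.

In mixed cortical cultures, IB4 can reveal round microglia while losing ramified ones against the astrocytes, so totals there need Iba1 or CD11b. You need neither. Count nuclei as planned, and if the doubling holds across independent cultures, report that treated wells contain twice as many microglia.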